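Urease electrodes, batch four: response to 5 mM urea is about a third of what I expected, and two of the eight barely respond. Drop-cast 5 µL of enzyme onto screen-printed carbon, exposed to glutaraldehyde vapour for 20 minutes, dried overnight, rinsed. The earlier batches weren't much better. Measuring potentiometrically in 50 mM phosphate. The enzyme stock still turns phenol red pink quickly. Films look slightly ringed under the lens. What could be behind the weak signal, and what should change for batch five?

Your 50 mM phosphate is the first suspect, because it suppresses the local pH change you're measuring. Retest the existing electrodes in 1 to 5 mM phosphate, pH 7, with 0.1 M NaCl. Check their response to pH standards too, since bare carbon senses pH poorly and may need polyaniline or iridium oxide.

The rings and two near failures suggest uneven or detaching films, and glutaraldehyde may also be inactivating the urease. Put a drop of weakly buffered urea and phenol red on a poor electrode. Rapid pinking points to the transducer, while little change means lost or inactive enzyme.

For batch five, add about 2% BSA and 5% glycerol, dry slowly under cover, compare 5, 10 and 20 minutes of vapour, then rinse promptly and refrigerate in buffer.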